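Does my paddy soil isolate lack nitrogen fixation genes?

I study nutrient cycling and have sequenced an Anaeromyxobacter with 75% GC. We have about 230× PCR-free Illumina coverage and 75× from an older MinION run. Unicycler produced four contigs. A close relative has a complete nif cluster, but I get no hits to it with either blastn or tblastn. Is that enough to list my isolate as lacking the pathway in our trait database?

Not yet, because both searches examined the same possibly incomplete assembly. Unicycler lays out the short reads first and relies on long reads mainly to connect the pieces. Very GC-rich DNA can be so underrepresented, even in PCR-free libraries, that complete operons are left out while average depth looks excellent. Your MinION reads may contain nif regardless.

1. **Build a MinION-only assembly.** This matters most, and Canu will do it. Downsample the reads to check that total size and contiguity have stabilised. At your GC, that might take around 70×.
2. **Polish it with the Illumina data**, using Pilon for instance. For older chemistry, long-read polishing alone leaves gene-breaking indels. Errors persist where short reads do not map uniquely, so a frameshifted nif gene there may really be intact.
3. **Align it with your four contigs.** Ignore contaminant sequence and end overlaps, then compute (long-read length − hybrid length) / hybrid length. The excess can top a tenth. Suspect library bias where extra sequence has typical MinION depth but few Illumina reads.
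4. **Annotate each assembly.** Either may miss something. Compare loci at the nucleotide level, since frameshifts obscure protein similarity, and note clusters that are divided or lie at contig edges.
5. **Map the unassembled long reads to your relative.** Reads covering all of nif indicate that you have it. An empty interval, ideally with single reads joining its neighbours, supports a real absence.
6. **Choose the database wording.** Use "absent" when the long-read assembly and the mapping are both negative. If doubt remains, use "not detected in this assembly" and give the software.

This will not affect every genome. Other labs have had mixed outcomes, including almost complete hybrids at 30–68% GC, and little has been tested above 70%. Let steps 3–5 decide for your organism.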